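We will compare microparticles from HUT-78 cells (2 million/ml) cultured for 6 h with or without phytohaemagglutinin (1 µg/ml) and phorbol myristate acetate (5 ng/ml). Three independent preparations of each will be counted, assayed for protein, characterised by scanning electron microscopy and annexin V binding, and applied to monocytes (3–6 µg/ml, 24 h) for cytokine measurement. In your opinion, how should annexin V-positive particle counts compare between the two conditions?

I start from how these particles form. Phytohaemagglutinin cross-links surface receptors and raises intracellular calcium, while phorbol ester activates protein kinase C. Together they promote cytoskeletal remodelling, phosphatidylserine exposure and membrane budding, so I expect more shedding of vesicles that bind annexin V. HUT-78 is a growing tumour line, so it should also shed some without stimulation.

I do wonder whether stimulation kills enough cells for apoptotic bodies to inflate the count, since annexin V cannot distinguish their origin. Activation-induced death does occur in T-cell lines, and one dying cell can yield many fragments. But that route generally needs new death-ligand expression, followed by caspase activation and fragmentation, and six hours at these modest doses is early for much of that. The usual clearing spins also remove dead cells and larger bodies. To account for the increase, there would have to be an appreciable rise in death over the control, which I think is unlikely in a healthy culture. Some small apoptotic vesicles may be present, but they would add to the count and would not reverse the comparison. Checking donor-cell viability at harvest, alongside the planned microscopy, would show whether they deserve attention when interpreting the monocyte responses.

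I also consider whether the lectin could clump particles, so that several count as one or are lost during clearing. That would shrink the apparent difference, but at 1 µg/ml, with two million cells per ml competing to bind it, I doubt it would cancel the extra shedding.

I therefore expect higher annexin V-positive particle counts from stimulated cells, above a clear baseline in the unstimulated cultures. My rough guess is twofold to a few-fold, although the size needs measuring. I would express counts per starting cell or culture volume, because matching the preparations by protein, as is appropriate for dosing monocytes, would conceal much of the difference in yield.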